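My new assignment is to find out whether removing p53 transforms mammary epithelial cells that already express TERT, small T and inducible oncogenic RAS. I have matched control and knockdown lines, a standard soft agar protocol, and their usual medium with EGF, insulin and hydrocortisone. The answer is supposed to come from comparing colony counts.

I need the controls to stay sparse, and supplying those three supplements throughout can let them form colonies even with p53 intact. That would mask the knockdown. I will wash the cells and start them with RAS induced but no EGF, insulin or hydrocortisone anywhere in the agar or overlay. After three days, I will restore all three and maintain induction. Control colonies should drop while knockdown colonies remain plentiful. Support for this timing is limited to one system, so I will run continuously supplemented wells alongside to check it.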